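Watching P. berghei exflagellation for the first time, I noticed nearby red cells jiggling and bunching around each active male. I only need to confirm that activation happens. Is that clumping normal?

Yes, that's completely normal. The emerging male gametes stick to neighbouring red cells and tug them about as they beat, making the jiggling clusters known as exflagellation centres. These are what people routinely score, so you've already seen male activation.

For a quick record:

1. Mix a few microlitres of fresh infected blood with about 20 µL of ookinete medium, or RPMI at pH 8 with 100 µM xanthurenic acid, and keep it at 19 to 21°C.
2. Put a small drop under a coverslip, aiming for an even layer of cells that just touch.
3. Look between 10 and 15 minutes with a 40× objective, using phase contrast or a partly closed condenser diaphragm.
4. Focus through a cluster to see the whipping flagella and take a short video, since stills show them poorly.

Start your timer when the blood leaves the mouse, because activation can begin as soon as it cools. The movement normally fades after about 20 minutes, so a slide that goes quiet by then hasn't failed.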